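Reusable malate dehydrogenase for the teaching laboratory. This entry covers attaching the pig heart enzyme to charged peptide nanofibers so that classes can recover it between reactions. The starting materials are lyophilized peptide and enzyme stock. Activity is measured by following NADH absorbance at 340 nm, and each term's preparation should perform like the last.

1. Compare activity in buffer, fresh peptide, and isolated fibers, matching peptide concentrations. Monomers can inhibit enzymes that tolerate fibers, although evidence beyond RubisCO is lacking.
2. Briefly sonicate 2.5–5 mM peptide, charged oppositely to the enzyme, and let it stand alone for three days at room temperature. Old powder sometimes works better through partial assembly, but unpredictably.
3. Centrifuge (400,000 g, one hour, 4 °C) and replace the supernatant. This crucial step removes remaining monomer.
4. Introduce enzyme last, since finished fibers can bind it. Allow 16–20 hours at 4 °C, then collect the pellet.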